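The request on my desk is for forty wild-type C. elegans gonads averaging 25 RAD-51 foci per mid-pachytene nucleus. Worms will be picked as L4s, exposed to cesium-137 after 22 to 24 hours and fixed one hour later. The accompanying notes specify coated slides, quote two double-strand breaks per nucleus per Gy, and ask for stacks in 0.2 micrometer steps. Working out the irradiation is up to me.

Uneven age is the obvious concern, but picking L4s and timing from there takes care of it. What gives me pause is having a ready-made expectation that wasn't built on cases like mine. A rule silently keeps the properties of its first examples, even when the next one lacks them. In ring-on-thread molecules, an NMR signal that normally moves one way on switching moves the other way once a bulky porphyrin is attached, probably through folding, so a working switch can look broken.

The break yield was inferred from crossover markers and mammalian cells, whereas I will be counting stained spots in worms. It points to 12 or 13 Gy. If it overstates the response, I will dissect forty underdosed gonads and probably blame the antibody.

It can indeed overstate it, about threefold, though that is an observation with no settled explanation. Induced foci come to around 0.7 per Gy, with totals near 12 at 10 Gy and 25 at 30 Gy. My provisional dose is therefore 30 Gy. Experience elsewhere is mixed, so before the full batch I will test 0, 10, 20, 30 and 45 Gy on at least six gonads each, over two biological replicates, excluding heavily stained apoptotic nuclei. Doubling the dose for insurance is out, because 60 Gy can alter the distribution of foci along chromosomes. I will read the final dose off my own curve and verify it on separate worms.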